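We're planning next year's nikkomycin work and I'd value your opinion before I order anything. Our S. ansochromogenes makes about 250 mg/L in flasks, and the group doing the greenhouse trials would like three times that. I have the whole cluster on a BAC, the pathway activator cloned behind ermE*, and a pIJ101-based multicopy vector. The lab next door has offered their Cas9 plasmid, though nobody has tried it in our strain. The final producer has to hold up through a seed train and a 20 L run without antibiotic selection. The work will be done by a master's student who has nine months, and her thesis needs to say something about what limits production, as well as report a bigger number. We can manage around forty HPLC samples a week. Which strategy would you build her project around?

I'd build it around an integrated second copy of the cluster, crossed with activator overexpression. Both approaches can raise nikkomycin titres in this species, integration usually holds without selection, and the comparison tells her whether activator supply or cluster expression is limiting. Threefold is plausible, but may also need medium work.

- In months 1 to 3, make the activator, extra cluster and combined strains, with empty vector controls. Use phiC31 for the BAC and phiBT1 for the activator, with different markers. Check before ordering that the BAC has oriT and an integrase, and test both sites with empty vectors early.
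- In months 4 and 5, compare three independent clones of each in triplicate. With controls, that is about a week of HPLC per time point, so save time courses for the best. Measure dry weight, nikkomycins X and Z separately, and a few transcripts by RT-qPCR.
- In months 6 and 7, feed uracil, histidine or lysine to the parent and best strain. If transcripts rise but titre only follows with feeding, that points to precursor supply, which gives her a thesis result and you a process improvement.
- In months 8 and 9, run the 20 L fermentation and write up. Beforehand, passage the winner about five times without antibiotic and check both marker retention and titre, since duplicated clusters can recombine.

The extra cluster also sits in a new chromosomal position, which may itself raise titre in some strains but not others. To check yours, she would need to delete the native cluster and integrate one copy of the BAC. Dosage is supported if two copies beat that strain. If time is short, she can skip this and attribute the gain to copy number, position or both.

I'd use the pIJ101 vector only as a quick test of whether more activator helps, because it may be lost without selection and is a poor home for a whole cluster. Cas9 could take months to establish, and becomes worthwhile later if you need a marker-free strain or a competing pathway deleted.

Start the activator strain first, as it is the easiest win. If the BAC hasn't gone in by month 3, carry on with that strain plus feeding, which still makes a complete thesis.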